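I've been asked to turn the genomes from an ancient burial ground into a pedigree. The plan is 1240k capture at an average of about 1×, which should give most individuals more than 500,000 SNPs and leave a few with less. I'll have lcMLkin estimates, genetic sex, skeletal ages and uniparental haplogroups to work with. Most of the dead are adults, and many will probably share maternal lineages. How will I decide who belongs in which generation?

My first instinct is to split the first-degree pairs by k0, the share of the genome with no allele identical by descent. But with data like these, lcMLkin sometimes drops a parent and child into the sibling cluster, perhaps through genotype errors that make shared DNA look unshared. Good SNP counts and otherwise clean clusters won't protect me, and one such call would flatten two generations into one. A mother and her adult daughter, for instance, would pass as sisters on sex, age and mitochondria.

So I need to see where the sharing lies before I draw anything.

First, I'll take everyone with at least 500,000 SNPs, impute them one at a time with GLIMPSE, and run ancIBD on every pair. I'll keep segments longer than 12 cM and plot their number against their summed length. A parent and child should cover nearly all the autosomes with about one long segment per chromosome. Siblings should cover about three quarters, broken into more segments.

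Second, for any pair that looks ambiguous or out of place, I'll use BREADR to plot mismatch rates in 1 Mb windows. Siblings switch between sharing zero, one and two copies, so their trace rises and falls, while a parent and child stay close to their mean. I'll compare with secure examples of each at similar coverage, smoothing if necessary, and watch for flat "siblings".

That plot needs no imputation, so it is also my only one of these checks for people below 500,000 SNPs. It may not separate them cleanly, but I'll run it wherever a generation is at stake.

Third, if both checks go against k0, I'll pencil in their answer, then ask whether it fits age, sex and haplogroups and predicts each person's sharing with other relatives.

I'll keep the calls that fit both the chromosomes and the wider family, and enter those I can't settle as first-degree, type unresolved.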